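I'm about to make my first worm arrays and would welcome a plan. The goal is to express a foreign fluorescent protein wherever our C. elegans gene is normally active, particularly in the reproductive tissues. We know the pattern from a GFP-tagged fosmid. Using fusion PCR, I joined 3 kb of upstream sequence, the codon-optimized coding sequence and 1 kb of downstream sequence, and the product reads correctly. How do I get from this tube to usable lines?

Amplify all of your gene's introns and inject them alongside the fusion product. The fosmid included them, so its pattern may depend on sequences you have left out. The precedent is glb-12, whose flanks give somatic gonad expression only in the company of its native introns. Artificial introns cannot replace them, but loose PCR fragments can supply them, which spares you a rebuild.

First, make short, purified products from genomic DNA, combining adjacent introns where convenient.

Second, prepare a mix containing 2–6 ng/µL of each product, 2.5 ng/µL of a marker such as myo-2p::mCherry, and your cassette at 50 ng/µL, as for a sensor. Prepare another without the fragments, using carrier to match total DNA.

Third, raise several lines per mix and examine the reproductive tissues in at least ten animals from each set, with the fosmid strain as your standard.

This approach rests on one gene, so let those images decide. If the flanks suffice, drop the fragments. If expression needs them, include them with every later construct of this design.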